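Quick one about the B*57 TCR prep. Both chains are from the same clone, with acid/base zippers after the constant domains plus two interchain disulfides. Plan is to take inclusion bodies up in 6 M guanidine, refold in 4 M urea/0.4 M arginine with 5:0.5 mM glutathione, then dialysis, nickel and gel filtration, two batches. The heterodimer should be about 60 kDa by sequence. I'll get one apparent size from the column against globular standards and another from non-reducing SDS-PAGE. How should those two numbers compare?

The detail that matters is the pair of interchain disulfides. The zipper comes apart in SDS, but the disulfides keep the chains together on a non-reducing gel, so both methods will be measuring the same heterodimer. The two numbers should be broadly similar and near 60 kDa, with the column probably reading somewhat higher.

That offset comes from shape. A TCR ectodomain is already a little elongated, and a coiled coil on the end increases its hydrodynamic radius further. Against globular standards, something like 65–85 kDa would be unsurprising, as a rough estimate. On the gel I'd expect roughly 55–65 kDa, since intact disulfides restrict unfolding and the charged zippers can shift mobility a little. A modest gap between the readings is no evidence of an extra subunit.

Could pulling the chains together this way give you a dimer that doesn't recognise its peptide–B*57? The zippers sit beyond the constant domains, at the opposite end from the binding loops, and they encourage the pairing these two chains have naturally. Zippers and interchain disulfides are both standard ways to make functional soluble TCRs, so I see no particular reason to expect trouble. Any refold can contain some inactive molecules, but a subtly misfolded binding site would barely move either size. Activity is a matter for your binding assay and doesn't change this comparison.

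In both batches, look for a symmetrical main peak well clear of the void, giving one dominant band near 60 kDa. On reduction, that should resolve into the two chains at roughly 30 kDa each, possibly as a close doublet. Material in the void or a ladder of higher bands on the non-reducing gel is aggregate, so leave those fractions out and pool the centre of the heterodimer peak.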